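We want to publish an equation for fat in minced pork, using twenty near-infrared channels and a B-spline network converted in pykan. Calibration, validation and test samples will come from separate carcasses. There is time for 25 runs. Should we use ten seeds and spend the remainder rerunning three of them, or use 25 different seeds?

Shared carcasses would inflate your accuracy, but your split rules that out.

What separates the options is whether you trust a selection step to answer alike every time. When candidates score almost equally, tiny numerical differences can change the winner and everything fitted afterwards.

Here the candidates are elementary functions for each edge, and their selection and fitting probably magnify floating-point noise. With 25 single runs, you would blame all the scatter on seeds and overstate how reproducible your equation is.

Take the first option. Even when the network's score repeats to six decimals, one seed can yield both excellent and useless equations. Run three seeds six times each, including the worst and the one you will publish, in both shared and fresh processes. Confirm that the network reproduces, and save each equation immediately.

On validation data, record accuracy and fidelity, the equation's R² against its network's predictions. Choose before opening the test set, and report within-seed and between-seed spreads separately.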